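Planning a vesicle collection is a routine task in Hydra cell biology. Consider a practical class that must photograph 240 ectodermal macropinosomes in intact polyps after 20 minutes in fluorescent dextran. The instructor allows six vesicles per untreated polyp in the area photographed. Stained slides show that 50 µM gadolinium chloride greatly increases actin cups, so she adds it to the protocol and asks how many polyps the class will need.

Divide the target by the untreated vesicle yield: 240 / 6 = 40 polyps, even with gadolinium. Cups are intermediates, and they can become more numerous by persisting or aborting without producing more vesicles. Under these conditions, gadolinium enriches cups but does not detectably increase dextran-filled macropinosomes. Halving the animals on the strength of the slides would therefore roughly halve the collection. Because the evidence is limited, a modest gain is possible, but use fewer polyps only after replicated, parallel dextran pulses show more retained vesicles in treated animals.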